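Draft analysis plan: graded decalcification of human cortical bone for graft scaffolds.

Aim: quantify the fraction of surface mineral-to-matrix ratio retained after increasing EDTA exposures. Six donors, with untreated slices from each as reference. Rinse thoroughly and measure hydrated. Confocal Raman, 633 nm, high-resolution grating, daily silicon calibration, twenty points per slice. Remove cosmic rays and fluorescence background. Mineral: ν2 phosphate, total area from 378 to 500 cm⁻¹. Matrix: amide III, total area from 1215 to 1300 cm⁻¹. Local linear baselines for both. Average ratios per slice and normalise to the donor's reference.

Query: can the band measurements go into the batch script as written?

The pairing of ν2 phosphate with amide III makes sense to me, because that ratio is less sensitive to tissue orientation than ν1 over amide I. Thorough rinsing should make residual EDTA minor, consistent hydration limits changes in the collagen bands, and silicon calibration handles wavenumber drift.

What matters for a retained fraction is whether the numerator reaches zero when the mineral is gone. The ν2 band has components near 430 and 450 cm⁻¹, so a window starting at 378 extends well below the main phosphate signal. Collagen has weak skeletal deformation bands at these low wavenumbers, and I suspect the stretch below about 410 would collect some of that intensity. A linear baseline removes a slope but leaves real bands in the total area.

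In intact bone this would be a modest shoulder. As EDTA removes mineral, however, the collagen stays, and its contribution scales with amide III, adding a roughly constant offset to the ratio. Donor normalisation cannot cancel that. If, for illustration, matrix supplied a tenth of the untreated area, a true retention of 5 percent would read as about 15 percent. Averaging twenty points would only make the biased value more precise.

I think this floor is likely, though I am unsure of its size, so I would not script the mineral measurement as written. I would keep amide III and use the high spectral resolution to fit the low-wavenumber shoulder separately, counting only the phosphate components near 430 and 450 cm⁻¹ as mineral. Before running the batch, I would check that this fit returns essentially zero on a fully demineralised slice, identified by loss of the strong phosphate peak near 960 cm⁻¹.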